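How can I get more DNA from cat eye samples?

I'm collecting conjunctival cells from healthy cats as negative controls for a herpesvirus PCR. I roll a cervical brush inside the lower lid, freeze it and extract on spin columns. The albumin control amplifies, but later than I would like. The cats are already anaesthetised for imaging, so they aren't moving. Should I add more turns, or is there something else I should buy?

Buy small flocked swabs. Soft as they are, they typically recover around five times more host DNA from healthy cat conjunctiva than cervical brushes, anaesthetised cats included. Expect albumin two to three cycles earlier.

Roughness predicts yield poorly because cells must also be reached, held and released into your buffer, which a small, densely fibred tip probably does better.

The evidence covers few products, so check yours. Randomly assign one device to each eye, extract alike and average the within-cat differences, brush Ct minus swab Ct. With perfect doubling, 2 raised to that average is your gain.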